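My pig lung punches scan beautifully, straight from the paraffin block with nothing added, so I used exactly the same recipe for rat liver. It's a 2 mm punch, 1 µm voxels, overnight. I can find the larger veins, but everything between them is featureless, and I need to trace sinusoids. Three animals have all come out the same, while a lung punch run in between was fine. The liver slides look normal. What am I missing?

Most likely you're missing contrast. Tissue is only slightly denser than wax, enough to outline alveolar walls, but narrow sinusoids blur into the surrounding cells. The good lung scan largely clears the scanner. Liver in wax works in some labs and not others, so check each pilot against sections.

First measure the sinusoids on your slides. If they're mostly under about 4 µm or packed with blood, contrast alone may not rescue them, so perfusion-fix the next liver through the portal vein at low pressure. If they're open, try these in order:

- Rescan in wax for longer, with drift correction and phase retrieval, at around 40 kV and a longer detector distance, provided your source spot is small enough.
- Freeze-dry spare fixed, unstained liver, since air gives much stronger contrast. Acidify with acetic acid, wash in PBS then ultrapure water, dehydrate in ethanol, snap-freeze, lyophilise in an ethanol-tolerant dryer and scan sealed. Rehydrate and embed afterwards for H&E or immunostaining, testing each antibody. Architecture largely survives, but lengths can shrink by a third, so measure before and after, and look for cracks. Critical point drying or HMDS are alternatives for dewaxed punches.
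- Stain a spare punch. Dewax in xylene, wash in ethanol, give it 1% iodine in absolute ethanol overnight, and scan sealed in ethanol. Alternatively, 1% phosphotungstic acid in 70% ethanol for about a week survives re-embedding well.

Use a 1 mm punch if you can, since it stains faster and allows smaller voxels, and check a short scan before committing overnight. If tracing still fails, go to synchrotron phase contrast or confocal imaging of cleared, vessel-labelled liver.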